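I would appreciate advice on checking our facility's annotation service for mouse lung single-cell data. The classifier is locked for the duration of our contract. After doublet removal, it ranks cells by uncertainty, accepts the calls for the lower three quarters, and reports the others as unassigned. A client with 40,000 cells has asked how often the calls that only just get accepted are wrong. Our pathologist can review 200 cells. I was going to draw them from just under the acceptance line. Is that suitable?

Sample from just under the line, as you proposed. A band near the 75th percentile is a poor choice when its labels are fed back to train the classifier. In that setting it can lose even to random selection, and the better course is to remove artifacts separately and label the most uncertain cells. Your classifier is locked, so these labels only measure its performance, and the band is exactly the population your client asked about.

1. Define "only just accepted" before looking at any cells. The 73rd to 75th percentiles would give you about 800 candidates. Record the corresponding uncertainty scores, since the same percentiles may fall at different scores in another run.

2. Draw 200 of those candidates at random, without replacement. Choosing the ones with tidy marker profiles would flatter the service.

3. Give the pathologist their expression profiles in shuffled order, with the predicted types hidden. Supply the list of type names the classifier uses, and allow the answers "other" and "cannot tell".

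4. Compare the two sets of calls. With e disagreements among n resolved cells, estimate the error rate as e/n and attach a 95% Wilson interval. With about 200 cells, expect a margin of up to roughly seven percentage points either way.

5. Report unresolved cells separately, and show how the estimate changes if they are all counted as right or all as wrong. List which types were confused, bearing in mind that scarce types will have too few cells for rates of their own.

6. Tell the client that the figure describes borderline accepted calls, judged against one pathologist's reading. An error rate for all accepted calls would need a sample drawn from all of them.

Reviewing the most uncertain cells would spend your budget on cells already reported as unassigned and leave the client's question unanswered.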